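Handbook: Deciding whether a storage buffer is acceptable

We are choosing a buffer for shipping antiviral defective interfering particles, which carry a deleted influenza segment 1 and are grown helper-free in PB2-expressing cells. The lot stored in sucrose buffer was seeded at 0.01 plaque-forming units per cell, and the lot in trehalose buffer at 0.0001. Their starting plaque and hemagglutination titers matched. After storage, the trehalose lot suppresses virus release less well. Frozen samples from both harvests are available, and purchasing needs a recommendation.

Establish starting potency before blaming the buffer. PB2 cells make the deleted segment dispensable, so titers include particles without it. Very low seeding probably lets these multiply, and the trehalose lot may have begun over tenfold weaker.

1. Assay both harvest samples by replicate RT-qPCR, with a primer across the deletion junction. Divide junction copies by the mean of segments 5 and 8. A lower ratio with agreeing references suggests loss during production, though the evidence is indirect.
2. Test those samples in non-complementing cells at challenge multiplicity 0.01, because heavy challenge masks differences. Count released plaques on non-complementing cells, which excludes defective progeny.
3. Calculate log suppression as log10(untreated titer / treated titer). A gap already present at harvest cannot be due to the storage buffer.
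4. Split one potent lot between both buffers and repeat storage in replicate. This separates formulation from production history.
5. Recommend the buffer that best preserves suppression relative to its own starting value. Plaque recovery alone does not establish antiviral activity.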